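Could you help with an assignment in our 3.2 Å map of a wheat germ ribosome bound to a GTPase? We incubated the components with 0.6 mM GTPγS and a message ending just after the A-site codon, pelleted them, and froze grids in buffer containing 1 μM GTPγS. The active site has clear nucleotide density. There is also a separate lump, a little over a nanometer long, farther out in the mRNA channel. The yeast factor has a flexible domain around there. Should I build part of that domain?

I would try a second GTPγS first. Your short message left that stretch of channel open while the analog was at 0.6 mM, and a nucleotide lodged there may outlast pelleting. Neither the dilute grid buffer nor the filled active site excludes it.

1. Compare the lump with your active-site nucleotide. You are distinguishing about 0.5 kDa from several kilodaltons of folded domain. If it proves much larger or joins a chain, start with protein or RNA.
2. Otherwise, place GTPγS with its base stacked and its phosphates toward basic residues or magnesium. Refine in one half-map, evaluate in the other, and repeat for your other additives and ions.
3. Before considering the yeast domain, confirm that wheat conserves that particular region.
4. Examine any longer-message maps at the same resolution, where the separate lump should be absent. Better still, omit or replace the analog, since this explanation has little published support.

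If GTPγS fits, call it a likely product of reconstitution, quote the 0.6 mM, and attach no function to it. If nothing fits clearly, leave the lump unbuilt.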